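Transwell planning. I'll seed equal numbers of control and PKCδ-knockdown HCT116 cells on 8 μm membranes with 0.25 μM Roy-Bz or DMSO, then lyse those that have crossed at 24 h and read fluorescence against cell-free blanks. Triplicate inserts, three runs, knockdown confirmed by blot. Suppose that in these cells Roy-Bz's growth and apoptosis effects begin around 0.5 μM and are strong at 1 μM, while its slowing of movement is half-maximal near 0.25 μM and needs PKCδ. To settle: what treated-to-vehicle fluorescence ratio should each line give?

Our fluorescence reports how many cells are on the far side at 24 hours, so we first ask whether anything besides movement changes that number. HCT116 cells can divide about once in that time, so growth arrest or death could pass for slower migration. To halve the signal through growth alone, though, the drug would need to stop division almost completely. At 0.25 μM we are twofold below where those effects begin, so they should contribute little.

Next, the knockdown could change baseline migration. Dividing each line by its own DMSO value takes care of that, provided the signal stays well above the blanks. Residual PKCδ matters slightly more, because an activator can still work on whatever protein remains. With strong depletion on the blot, that should leave only a small response.

So we expect a blank-subtracted treated-to-vehicle ratio of roughly 0.5 in the control line, or nearer 0.6 to 0.7 if the drug's maximal effect stops short of a complete block. The knockdown line should give close to 1, roughly 0.85 to 1.0. We can read that difference as PKCδ-dependent slowing of migration.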